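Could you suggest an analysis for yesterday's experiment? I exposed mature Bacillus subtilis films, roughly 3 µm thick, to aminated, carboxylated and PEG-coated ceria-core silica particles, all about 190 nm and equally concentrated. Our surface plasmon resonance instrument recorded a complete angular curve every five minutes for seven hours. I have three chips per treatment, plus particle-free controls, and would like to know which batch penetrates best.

Base your comparison on how much shallower the dip becomes as particles scatter light near the gold. Fit the unrescaled curves for minimum reflectivity, subtract the value at injection, and remove the control's change. The largest, fastest sustained increase beyond chip variation identifies your leading batch.

Seven hours may be too short for angle ranking, since loosening can drive the angle downward for about eight, even during penetration. The waveguide feature may also fade beyond tracking.

Check your leader by confocal imaging, as this approach is lightly tested and restructuring can mimic entry.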